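Whatever shares an identifier with your target will be mistaken for it. In the mouse abdominal cavity, CD115 is treated as a badge of macrophages, but apparent dendritic cells wear it too. Counting every badge overstates the macrophages, and a further stain is needed to divide the mixture.

In stool from people with short bowel syndrome, several genes of a bile acid pathway turn up even when its products are scarce. Bacteria without the pathway probably contribute similar genes, so a majority vote among those genes overstates the capacity.

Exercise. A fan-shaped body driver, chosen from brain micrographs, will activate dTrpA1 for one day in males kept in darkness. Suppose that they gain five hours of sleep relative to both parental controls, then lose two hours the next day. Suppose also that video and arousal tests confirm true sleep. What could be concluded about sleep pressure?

Solution. Very little follows yet. The driver corresponds to CD115 or the gene matches, and any labelled ventral nerve cord neurons to the unrecognised contributors. Like the voting genes, the controls, video and arousal tests can all agree without revealing the source. We risk joining two populations' effects into one story of repayment.

The gain may come from brain neurons while the loss depends on other cells, probably in the cord. This separation is documented for one driver, so it needs testing here, and staining alone cannot do that. Repeat with and without tsh-Gal80, confirming that cord labelling disappears and the target's remains. Test whether Gal80 changes each phase. If both persist, homeostasis remains possible. If both vanish, neither belongs to the brain target alone. If the five hours persist and the two vanish, the loss should not be called homeostatic rebound.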